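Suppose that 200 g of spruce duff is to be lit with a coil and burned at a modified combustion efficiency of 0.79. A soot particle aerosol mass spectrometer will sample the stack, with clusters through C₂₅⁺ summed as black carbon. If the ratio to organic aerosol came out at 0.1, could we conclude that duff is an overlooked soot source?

Begin with the energy that detection deposits in the sample. A beam strong enough to drive chemistry may reveal its own products. Crystallographers, for example, can find a bound compound's oxygen on a different atom, probably moved by the X-rays used to locate it.

Here the beam is a laser, which probably chars the organic-rich smoke of smoldering duff. The true ratio might be nearer 0.01, so the conclusion does not follow.

In such smoke, C₅⁺ and heavier clusters can provide nine-tenths of the apparent signal, with C₅⁺ foremost. Recompute black carbon from C₁⁺–C₄⁺ alone, using a matching calibration and laser-on organic aerosol. Confirm the ratio against thermal-optical elemental carbon divided by 1.8 times organic carbon.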